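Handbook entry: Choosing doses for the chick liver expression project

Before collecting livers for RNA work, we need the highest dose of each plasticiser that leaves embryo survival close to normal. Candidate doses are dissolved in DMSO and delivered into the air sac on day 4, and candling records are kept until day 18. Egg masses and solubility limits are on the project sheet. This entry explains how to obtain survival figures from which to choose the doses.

1. Set out solutions, labels, molten paraffin and a rack that holds eggs sideways, so that no dosed egg has to wait.
2. Randomise viable eggs and interleave doses, because handling differences between groups can imitate toxicity.
3. Disinfect and drill one blunt end, then deliver 20 µl onto the intact inner membrane.
4. **Seal that egg and lay it down within seconds, before writing anything or taking another.** Dosing a full tray first leaves eggs standing, and a few upright minutes reportedly raise mortality, probably because the embryo floats just under the solvent. Those deaths could make you select needlessly low doses.
5. Incubate horizontally at 37.5°C and 60% humidity, with no upright rest, to keep the embryo away from the injection site.
6. Compare vehicle and uninjected eggs before choosing doses, since the posture advice rests on experience alone. If vehicle losses far exceed one in ten, review upright time and membrane damage, then try less volume.
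7. Measure the plasticiser in tissue at each dose, because apparent tolerance may reflect poor uptake.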